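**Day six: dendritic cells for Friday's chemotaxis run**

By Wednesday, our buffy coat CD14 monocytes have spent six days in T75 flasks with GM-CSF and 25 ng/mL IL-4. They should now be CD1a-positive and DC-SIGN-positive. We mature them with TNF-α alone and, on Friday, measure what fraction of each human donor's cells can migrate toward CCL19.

Those flasks still contain IL-4, which blunts CCR7 induction by TNF-α, so simply adding the stimulus sacrifices migration.

1. Harvest and pellet everything, because many dendritic cells float. Discard the supernatant.
2. Wash three times with a full tube of plain RPMI, because even 1 ng/mL of residual IL-4 is inhibitory.
3. Resuspend in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Never use the differentiation mix, which would restore IL-4.
4. Incubate for 48 hours. The cells keep their identity and viability that long without IL-4.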